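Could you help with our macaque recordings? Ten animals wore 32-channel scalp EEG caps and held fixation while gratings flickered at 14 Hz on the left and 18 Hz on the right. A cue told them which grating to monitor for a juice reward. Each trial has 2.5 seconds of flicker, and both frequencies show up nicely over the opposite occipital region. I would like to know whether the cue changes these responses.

Those occipital peaks locate the response, but the change with attention may lie elsewhere, even on the same side as the grating. Choosing the strongest channels could miss it, even if you pool conditions first. Evidence for same-side effects is limited and may not carry over to macaques, so search both hemispheres.

1. Drop the first 0.5 seconds, detrend, and Fourier transform the remaining two.
2. From the single-trial coefficients F, compute evoked power, |mean(F)|², and inter-trial coherence, |mean(F/|F|)|, at every channel.
3. Form each animal's attended-minus-unattended maps, separately by grating and measure.
4. Threshold paired t-values at p < .05 and sum same-sign neighbours into clusters, allowing links across the midline.
5. Run all 1,024 sign-flip combinations of the animals' whole maps, saving the largest absolute cluster sum each time.
6. Accept observed clusters whose absolute sums exceed the 95th percentile, tightening that cutoff to correct for your four tests.

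Finally, plot both conditions beside their difference. Simple amplification predicts a difference shaped like the response, while a displaced one suggests a changed topography.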